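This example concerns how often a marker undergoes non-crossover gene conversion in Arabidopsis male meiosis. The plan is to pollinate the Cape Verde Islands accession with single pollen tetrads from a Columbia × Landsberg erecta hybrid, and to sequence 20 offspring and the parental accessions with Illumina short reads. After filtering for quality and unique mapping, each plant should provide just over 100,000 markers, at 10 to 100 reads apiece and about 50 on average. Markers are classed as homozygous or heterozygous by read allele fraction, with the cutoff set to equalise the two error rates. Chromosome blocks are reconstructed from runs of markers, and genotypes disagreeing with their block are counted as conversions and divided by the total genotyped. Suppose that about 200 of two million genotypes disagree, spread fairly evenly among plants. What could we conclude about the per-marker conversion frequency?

Dividing 200 by two million gives me 10⁻⁴ per marker, but that counts conversions and miscalls together. I need to know whether errors could plausibly reach one in 10,000.

At 50 reads, chance sampling should rarely confuse a heterozygote with a homozygote. The low-coverage tail is different. With ten reads, a true heterozygote shows a particular allele once or not at all about 1% of the time. With twenty, it shows that allele three times or fewer about 0.1% of the time. Depending on the cutoff, just 20,000 poorly covered heterozygous genotypes miscalled at a rough 0.5% would supply 100 disagreements. Equalising the two error rates doesn't cancel them, because both kinds are counted as conversions.

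I also worry about alignment bias and unrecognised duplications, which can distort allele fractions even among uniquely mapped reads. These need affect only a tiny share of markers to supply the rest. The even spread among plants doesn't reassure me, since similarly sequenced plants should have similar error counts. True conversion tracts are short and often miss markers altogether, so the real signal could easily be much smaller than this background.

I would treat 10⁻⁴ as an approximate upper bound, probably dominated by genotyping error, and would not report it as the conversion frequency. To estimate that, I would check how discordance falls with depth, retain only confidently genotyped markers, require 3:1 segregation in complete tetrads and validate candidates independently. I would then divide confirmed conversions by the genotypes passing those same filters.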